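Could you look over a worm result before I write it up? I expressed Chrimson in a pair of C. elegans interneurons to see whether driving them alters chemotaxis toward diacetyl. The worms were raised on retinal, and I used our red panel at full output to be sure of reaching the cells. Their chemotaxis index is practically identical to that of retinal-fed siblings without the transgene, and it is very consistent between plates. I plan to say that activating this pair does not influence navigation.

Hold that sentence until you have turned the panel down. Activation can change behavior at a weak dose yet do nothing, or the opposite, at a strong one. Consistent plates at full output cannot exclude that.

Assay transgenic worms and siblings side by side at 1, 5, 20 and 100 percent, keeping pulse timing fixed. Estimate the transgenic-minus-sibling difference at each level, with intervals adjusted for multiple comparisons, and test whether it depends on dose. Repeat any hit with fresh worms. The limited evidence I know comes from flies, so this series is how you check your pair.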